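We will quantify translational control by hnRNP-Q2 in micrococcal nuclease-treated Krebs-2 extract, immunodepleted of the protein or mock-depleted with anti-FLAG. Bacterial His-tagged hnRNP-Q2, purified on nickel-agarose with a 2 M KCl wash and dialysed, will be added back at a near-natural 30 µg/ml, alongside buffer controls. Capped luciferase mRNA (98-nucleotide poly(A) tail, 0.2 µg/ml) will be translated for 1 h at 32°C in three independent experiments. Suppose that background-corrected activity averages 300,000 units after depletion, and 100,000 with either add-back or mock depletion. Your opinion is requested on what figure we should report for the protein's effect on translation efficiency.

I picture the reporter entering the extract with a cap and a 98-nucleotide tail. Within minutes it picks up cap-binding factors, PABP and, where present, hnRNP-Q2, and then spends the hour recruiting ribosomes. The micrococcal nuclease needs calcium, so after the usual chelation it leaves the message alone.

Is the message still equally intact in each tube? If Q2 hastened its decay, I would mistake lost template for poorer translation. To explain the whole result, though, the amount of template averaged over the hour would have to fall threefold, which means a half-life of roughly 15 minutes against a stable comparator. Capped, polyadenylated messages generally survive well in Krebs-2 extract over such an incubation, so that seems unlikely. A Northern blot at the start and end would confirm it, but I would not expect it to change the figure.

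I also wonder whether the message meets a bacterial RNase or inhibitor carried in with the recombinant protein. The high-salt wash and dialysis reduce that risk, and the mock extract gives the same 100,000 units with no bacterial material added. Likewise, rescue at a near-natural concentration argues against some other co-depleted repressor being responsible.

I would report that hnRNP-Q2 represses translation about threefold, from 300,000 to 100,000 units, a reduction of about 67%, measured as luciferase output per input mRNA in this extract. Equivalently, depletion stimulates translation threefold and add-back fully reverses it.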